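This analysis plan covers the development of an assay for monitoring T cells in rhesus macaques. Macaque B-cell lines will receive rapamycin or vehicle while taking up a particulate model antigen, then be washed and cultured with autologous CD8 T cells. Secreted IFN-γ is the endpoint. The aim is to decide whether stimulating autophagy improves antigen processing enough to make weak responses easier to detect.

Rapamycin-treated human B-cell lines can evoke weaker IFN-γ responses after washing, even to peptide requiring no processing, despite autophagy induction and seemingly intact viability, uptake and MHC-I. Evidence is sparse and may not transfer to macaques, so we will anticipate lost sensitivity and check it in a pilot.

Every condition will include particles and minimal peptide at matched, subsaturating responses. We will test ln(drug/vehicle) for particles minus ln(drug/vehicle) for peptide across experiments. Assuming equal general suppression, only a difference unexplained by labelled-particle uptake will count towards processing.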